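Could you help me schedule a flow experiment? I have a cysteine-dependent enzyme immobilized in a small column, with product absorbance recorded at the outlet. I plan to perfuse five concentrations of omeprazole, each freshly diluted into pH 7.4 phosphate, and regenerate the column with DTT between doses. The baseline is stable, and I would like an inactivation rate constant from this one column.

Prepare spare columns, because regeneration may fail. DTT releases the disulfides made by acid-activated omeprazole, but your drug stays neutral. Under those conditions it can form reduction-resistant adducts, probably by joining cysteine sulfur to benzimidazole carbon 2. Each dose would then permanently use up part of your column.

Test this before the series. Perfuse drug until about 75% of the activity remains, add 5 mM DTT to the feed, and then wash with DTT alone. Repeat near 50% and 20%. Measure activity in identical assay buffer each time, and run a vehicle column to track leaching. A trace that merely flattens shows that the drug has been quenched or removed. Regeneration requires it to climb.

If it stays flat, use fresh resin for each concentration. Keeping substrate conversion low, fit A(t) = A₀exp(−kt), and take the slope of k against drug concentration.

Evidence for this chemistry is narrow, so check your soluble enzyme too. Count thiols before and after DTT, desalting first, and repeat the reduction in denaturant to test for a buried disulfide.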